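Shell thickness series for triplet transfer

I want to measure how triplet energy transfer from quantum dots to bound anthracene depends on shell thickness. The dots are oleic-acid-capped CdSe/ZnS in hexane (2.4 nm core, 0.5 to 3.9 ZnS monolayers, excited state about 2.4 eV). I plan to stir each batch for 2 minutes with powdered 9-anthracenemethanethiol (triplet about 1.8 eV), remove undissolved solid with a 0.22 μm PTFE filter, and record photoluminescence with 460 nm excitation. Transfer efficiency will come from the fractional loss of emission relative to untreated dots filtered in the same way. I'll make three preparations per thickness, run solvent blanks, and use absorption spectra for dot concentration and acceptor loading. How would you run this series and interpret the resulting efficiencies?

Suppose we get a smooth, reproducible curve that proves wrong. Working backwards, our untreated reference lacks both the anthracene and its thiol anchor. Thiols displace oleate and can trap holes on CdSe, quenching emission without making triplets. That quenching can be severe with patchy shells and weakens as ZnS thickens, just as transfer should. Blanks and absorption spectra cannot distinguish them, and at half a monolayer trapping could rival the whole signal. Favourable triplet energetics do not tell us which route wins.

We also have to consider loading. Surface area grows roughly threefold across the series, and dissolved, unbound acceptor passes the filter, so absorption can overstate the bound number.

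As planned, we would measure total quenching and probably overestimate transfer, especially for thin shells. We should use 9-anthracenecarboxylic acid, whose anchor traps much less, with a benzoic acid control at each thickness. If we keep the thiol, we need a coverage-matched control with an inaccessible triplet, such as benzyl mercaptan. We then wash away free ligand, measure loading and compare rates per bound acceptor. Before calling the losses transfer efficiencies, we need transient absorption showing a matching yield of anthracene triplets.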